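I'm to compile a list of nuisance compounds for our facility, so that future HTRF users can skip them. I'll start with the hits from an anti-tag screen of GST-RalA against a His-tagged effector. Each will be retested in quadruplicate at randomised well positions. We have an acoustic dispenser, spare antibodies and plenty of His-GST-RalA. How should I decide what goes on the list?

Edge effects needn't trouble you, given the randomised replicates. Think instead about what your test protein would contain. You want to make a claim about detection chemistry, yet your available reagent includes a drug target, and anything built from a target may report that target's own ligands.

A real RalA binder could lower the His-GST-RalA signal with no effector present. The reason is unsettled, though it may alter contacts between molecules paired through GST. You would then blacklist a useful compound for every future user.

Activity against that construct doesn't prove interference, so list nothing on that basis. Obtain His-tagged GST, find the His-GST-RalA concentration that reproduces the screen's signal, and use both proteins at that concentration with identical antibodies and buffer. Titrate each hit in these and the primary assay, inspecting the 620 nm donor channel for optical effects. List those that inhibit His-GST at roughly their primary potency. Any that dim the RalA construct but spare His-GST should stay off the list and go for thermophoresis against RalA without GST.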